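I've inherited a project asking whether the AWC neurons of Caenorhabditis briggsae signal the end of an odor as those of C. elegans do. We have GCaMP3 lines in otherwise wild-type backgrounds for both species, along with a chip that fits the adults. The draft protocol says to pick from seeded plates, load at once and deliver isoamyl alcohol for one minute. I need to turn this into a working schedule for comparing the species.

The instruction to load at once matters most. In C. elegans adults straight from food, I expect essentially no average rise after a one-minute pulse. Feeding can effectively turn the response off, so this draft could leave even my reference species flat. The mechanism is unsettled, and results differ between laboratories. I need to check the effect here, and I cannot assume that it carries over to C. briggsae.

1. I'll test both species fed and after a stay on food-free plates. A fed-only comparison could make a difference in feeding-state control look like a difference in odor sensitivity. The same risk arises with C. elegans lacking CMK-1, which respond in either state.

2. I'll pilot 0, 15, 30, 60 and 120 minutes off food, using new animals for each interval. I'll choose the shortest that gives reliable responses, in both species if both respond.

3. I'll log the actual time from leaving food to stimulation, including loading and settling in the chip, and match it between species.

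4. I'll run buffer-only switches for every condition. Prolonged starvation can increase spontaneous AWC transients in larvae, although that cannot tell me how long my adults should wait.

5. I'll image at least ten animals per condition and compute ΔF/F₀ = (F − F₀)/F₀, with F₀ averaged over a fixed baseline window. I'll plot individual peaks after removal alongside the mean and compare them with the buffer peaks, since noise alone produces positive maxima.

6. I'll include starved wild-type C. elegans in each session. Their response will confirm odor delivery and that line's indicator, though the C. briggsae line will need its own validation if it stays flat. Stronger odor is unlikely to rescue fed C. elegans.

If fed animals show nothing, I'll report no detectable AWC response under these conditions. That would not establish that they cannot smell.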